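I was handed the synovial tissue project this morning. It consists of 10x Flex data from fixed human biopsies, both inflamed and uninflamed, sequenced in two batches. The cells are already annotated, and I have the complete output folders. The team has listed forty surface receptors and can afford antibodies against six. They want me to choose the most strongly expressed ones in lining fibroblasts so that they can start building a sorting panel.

My normal move would be to rank normalized gene totals and take the top six, but that partly ranks how many probes work. Flex adds together roughly three probe pairs per gene, and their signals can be more than a hundredfold apart. A receptor running on one probe could look about three times weaker than an equally abundant rival and miss the order.

I need the raw probe-by-barcode files, then, cut down to the annotated cells. I'll combine inflamed and uninflamed samples so that neither drives the selection, and take each probe's mean with the zeros left in. From those I get r, the probe's mean over the top mean for its gene. Dividing by the gene's summed means instead will show me which receptors get almost everything from one probe. I won't trust either ratio for receptors that barely register.

Next I'll look at the spread of r and drop anything below 0.2. That is only a working cutoff, so I'll make versions at 0.1 and 0.3 too. I'll tally what remains. Something like two-thirds would be plausible, though I shouldn't tune toward it. Both batches get the same list, or I could manufacture a batch effect.

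For every cell, the receptor's value becomes the sum of its kept probes divided by the number kept, and normalization follows. The denominator is the crucial part, since dividing by all the designed probes would preserve the handicap.

Before ranking, I should see whether each candidate's dominant probe appears in sensible cell types. An off-target signal would waste an antibody. I'll also scan the dropped probes for signal in small populations.

Finally, I'll set this ranking beside the default one. I have no proof that averaging is more accurate, and neither version gives absolute RNA levels, let alone protein. Receptors that rank highly both ways go first, and those that move get flagged for test staining. Any integer-count modeling stays on the sums.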